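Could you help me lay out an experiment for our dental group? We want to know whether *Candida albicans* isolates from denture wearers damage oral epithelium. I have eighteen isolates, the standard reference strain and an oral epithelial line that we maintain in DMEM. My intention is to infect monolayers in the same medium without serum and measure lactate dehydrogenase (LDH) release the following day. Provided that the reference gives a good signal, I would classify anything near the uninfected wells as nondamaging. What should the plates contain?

Give your first plate to choosing the infection medium. Vaginal isolates can filament poorly in shaken, serum-free DMEM while the reference forms hyphae, and most of them do filament in buffered RPMI-1640. That is known from one collection grown without epithelial cells, and evidence of missed damage is anecdotal. For your oral isolates and cells it is a risk to check, and a strong signal from the unusually vigorous reference won't check it for you.

1. Seed 5 × 10⁴ epithelial cells per well in a 96-well plate, grow them to confluence and serum-starve them overnight. Count a spare well to set the inoculum.

2. Prepare DMEM and buffered RPMI, both free of serum and phenol red. Serum encourages hyphae, but it also adds background LDH and can produce hyphal clumps.

3. In each medium, infect replicate wells with the reference and four to six isolates. Use one yeast per 100 epithelial cells and one higher dose.

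4. Give each medium its own uninfected and full-lysis wells. The uninfected wells will also show whether your line tolerates RPMI.

5. Incubate at 37 °C under CO₂, and inspect for hyphae at 4 and 24 hours.

6. Measure supernatant LDH at 24 hours. Within each medium, calculate percent damage as 100 × (infected − uninfected)/(full lysis − uninfected).

Use the scores to separate strong strains from weak ones, since finer rankings aren't established. Record negatives as "no damage detected", because they may still do harm in a mouth.

Then choose conditions for all eighteen. If both media give clear signals and similar rankings, stay with DMEM. You can also keep it at the higher dose if that reveals the isolates without saturating the reference signal. If only the reference causes damage in both, try a longer infection or another medium. If the isolates cause damage only in RPMI, and your cells tolerate it, run the panel in RPMI.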